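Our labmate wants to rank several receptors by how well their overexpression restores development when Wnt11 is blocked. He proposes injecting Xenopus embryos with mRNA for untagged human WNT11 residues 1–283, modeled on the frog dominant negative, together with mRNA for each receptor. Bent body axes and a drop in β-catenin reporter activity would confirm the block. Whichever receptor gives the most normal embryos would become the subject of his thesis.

The ranking could reward a receptor for correcting something other than Wnt11 inhibition. Human WNT11 ending at 283 is a weak inhibitor when injected as mRNA into Xenopus, so there would be little blockade to reverse. His checks would miss this, because full-length human WNT11 also deforms these embryos and lowers the reporter.

The most valuable change is to stop the human protein at residue 271, with no added tail. That version works about as well as the standard frog inhibitor in this setting. The longer human form accumulates less protein, which is the probable, though unproven, reason for its weakness. If he includes frog Wnt11b, it should stay at 282 residues, since losing another 12 makes it less effective.

He should deliver 7–8 nl of 70 ng/µl mRNA to each side at the 4–8 cell stage, aiming at dorsal mesoderm, with full-length, receptor-only and injection controls. At stages 30–32, the inhibitor's commonest pitx2c defect is absence, whereas surplus Wnt11 mainly gives bilateral expression. He should rank receptors by how well they restore left-sided pitx2c against human 271.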